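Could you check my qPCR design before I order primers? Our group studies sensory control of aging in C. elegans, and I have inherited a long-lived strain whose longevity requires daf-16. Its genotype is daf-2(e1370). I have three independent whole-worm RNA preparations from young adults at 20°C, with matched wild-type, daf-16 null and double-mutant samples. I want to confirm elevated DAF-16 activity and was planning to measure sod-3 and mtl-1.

Go ahead with those two genes. They can mislead in sensory cilia mutants such as daf-10, where longevity needs DAF-16 but young adults show mainly a fall in its repressed targets, without induction of sod-3 or mtl-1. Your mutation is in daf-2, the insulin/IGF-1 receptor gene, and that is the background in which these reporters are well established.

1. Check primer efficiencies, and include no-template and no-reverse-transcriptase controls.
2. Run both targets and several stable reference genes on every preparation, averaging technical wells first.
3. Subtract the mean reference Ct from each target Ct to get ΔCt. Subtract the wild-type mean ΔCt from the mutant mean to get ΔΔCt. The log2 fold change is −ΔΔCt.
4. Compare the double mutant with the daf-16 null in the same way, and test the interaction by two-way ANOVA on ΔCt.

Expect both transcripts to rise clearly in daf-2 and to lose most of that rise without daf-16. You can report that pattern as increased DAF-16 activity, with no need for a wider panel.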